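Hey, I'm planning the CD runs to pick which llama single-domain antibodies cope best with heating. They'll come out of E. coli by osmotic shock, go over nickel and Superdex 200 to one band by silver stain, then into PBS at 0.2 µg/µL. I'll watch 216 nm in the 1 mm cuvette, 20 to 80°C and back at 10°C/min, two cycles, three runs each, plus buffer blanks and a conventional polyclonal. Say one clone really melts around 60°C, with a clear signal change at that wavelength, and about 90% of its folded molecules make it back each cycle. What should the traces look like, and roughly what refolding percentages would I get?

At 0.2 mg/mL, a 15 kDa domain is about 13 µM, or roughly 1.8 mM in residues. In a 1 mm cell, that should give a few millidegrees at 216 nm, and PBS transmits adequately there. Given a clear melting signal, recovery should be measurable to within several percentage points.

Impurities or mixed molecular forms could lower apparent recovery by unfolding irreversibly. However, CD weights each species roughly by its mass and signal change, so a contaminant would need to contribute around a tenth of the transition to turn 90% into about 80%. Nickel purification, size exclusion and a single silver-stained band make that unlikely. Periplasmic expression favours the correct disulfide, and any molecules already unfolded mainly add a constant offset that cancels from the recovery calculation.

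The ramp is fast, with each leg taking six minutes and about four minutes per cycle spent above 60°C. A rough thermal lag of 10 to 30 seconds would shift the apparent transition by 2 to 5°C, upward on heating and downward on cooling. Small domains typically refold in seconds or less once well below their melting point, whereas cooling from 60 to 20°C takes four minutes. Lag should therefore separate the curves somewhat while barely affecting recovery read at a settled 20°C.

The clone should show a sigmoidal transition near 60°C, usually toward less negative ellipticity, although aromatic contributions can reverse the direction. Cooling should bring it most of the way back, and the second melt should have a similar midpoint with about 90% of the first amplitude. Taking recovery as the signal regained divided by the original unfolding change, each fresh aliquot should give about 90% after one cycle and 81% after two, the latter still being 90% relative to the start of cycle two. Buffer should stay essentially flat, while the polyclonal should recover poorly.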